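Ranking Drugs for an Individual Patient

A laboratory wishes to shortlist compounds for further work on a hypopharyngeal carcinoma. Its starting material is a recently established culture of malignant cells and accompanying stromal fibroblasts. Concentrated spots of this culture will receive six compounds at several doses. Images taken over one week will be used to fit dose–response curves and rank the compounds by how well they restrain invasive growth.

A ranking is only as sound as the areas behind it. Although collagen I is commonly added to promote invasion, resident fibroblasts can contract such gels to destruction within roughly five days. Contraction may then resemble tumour killing, and a compound that merely weakens fibroblast pulling may appear to enlarge the tumour. Normalising to controls cannot repair this, because the controls contract too.

The assay is therefore built on unblended Matrigel at 4 mg/mL, with invasion stimulated by soluble factors. Each well of a 96-well plate receives 30 µL of gel, followed two hours later by a surface spot of 5,000 cells in 5 µL. The feed is one part complete Endothelial Cell Growth Medium 2 to one part cancer-associated fibroblast-conditioned medium, drawn from a single filtered pool.

Curves are fitted to day-seven area relative to vehicle, with perimeter²/(4π × area) describing invasive shape. Because the evidence for these conditions is narrow, vehicle wells must show intact gel throughout before any ranking is accepted. Longer exposures and irradiation require separate validation.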